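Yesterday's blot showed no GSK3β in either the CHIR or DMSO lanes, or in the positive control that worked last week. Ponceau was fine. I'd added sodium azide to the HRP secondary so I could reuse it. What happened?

The azide almost certainly did it. It inhibits HRP, so the secondary can bind perfectly well and still produce no light. That fits with losing the positive control along with your samples, while the normal Ponceau shows that loading and transfer worked.

You can probably rescue the membrane without stripping. Discard that secondary, wash the blot in TBST three or four times for 10 minutes each, and incubate for an hour at room temperature in fresh secondary at your usual dilution, made in azide-free blocking buffer. Check the label if you use a commercial blocker, as some contain azide. Wash again and develop with fresh ECL, taking a longer exposure as well as your usual one. The old secondary may still occupy some of the primary, so if the bands are weak, repeat the primary overnight at 4 °C and follow with fresh secondary. If that fails, strip and reprobe, or run a new gel if you need careful quantification.

To check the reagents first, add about 1 µl of freshly diluted secondary to 100 µl of mixed ECL and image it beside a matching tube containing the old solution. A bright fresh tube and a dim old one point to the old secondary. If both are dark, try another ECL kit, then another secondary stock. If the fresh one glows but the positive control stays blank after reprobing, make up new primary and check that the secondary matches its host species.

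From now on, dilute HRP secondary on the day and discard it afterwards. If the azide went into the stock vial, replace that too. You can still keep reusable primaries in 0.02% azide at 4 °C, provided you wash well before the secondary goes on.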